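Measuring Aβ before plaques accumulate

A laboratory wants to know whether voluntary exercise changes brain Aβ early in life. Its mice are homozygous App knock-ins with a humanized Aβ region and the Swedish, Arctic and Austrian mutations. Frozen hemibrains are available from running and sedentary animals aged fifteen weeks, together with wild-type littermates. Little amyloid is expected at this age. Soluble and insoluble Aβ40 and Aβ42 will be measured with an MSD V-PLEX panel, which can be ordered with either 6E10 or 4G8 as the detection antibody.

The Arctic substitution lies within the 4G8 epitope and spares that of 6E10, which makes 6E10 seem the natural purchase. However, a substitution need not abolish binding, and sensitivity also depends on background, epitope accessibility and the peptide forms present. In young homozygous brain of this kind, the 4G8 panel is reported to be the more sensitive. The evidence is thin and the margin unknown, so compare both kits on your own extracts. If only one is affordable, start with 4G8, which also detects the mouse Aβ in wild-type controls.

1. Homogenize in Tris-buffered saline, spin at 100,000 g for one hour, and keep the soluble supernatant.
2. Extract the pellet in 5 M guanidine for three hours.
3. Make a pool of each fraction from the knock-ins, and give both kits identical aliquots. Synthetic peptides alone cannot rank performance in tissue.
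4. Prepare dilution series, beginning with undiluted soluble extract and guanidine extract at 1:20.
5. Match the guanidine in the standards to the samples. A 1:20 dilution leaves 250 mM.
6. Select the kit that keeps the extracts quantifiable at the greatest dilution, with acceptable linearity and spike recovery. Assess Aβ40 and Aβ42 separately.
7. Assay the individual brains, and report Aβ42/Aβ40 alongside the concentrations.

Even the more sensitive kit may under-read Arctic peptide. A lower Aβ40 reading in knock-ins than in wild-type mice could therefore mean either altered cleavage or weaker binding. Absolute comparisons between genotypes require calibration with the matching synthetic peptides. A detection factor shared by Aβ40 and Aβ42 cancels in their ratio, and it should also cancel in the fold change between running and sedentary homozygotes. It may not cancel in heterozygotes, which contain both mouse and mutant peptides.

Repeat the kit comparison for other mutations, ages, extraction methods or platforms, and do not apply the ranking to blots or staining.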